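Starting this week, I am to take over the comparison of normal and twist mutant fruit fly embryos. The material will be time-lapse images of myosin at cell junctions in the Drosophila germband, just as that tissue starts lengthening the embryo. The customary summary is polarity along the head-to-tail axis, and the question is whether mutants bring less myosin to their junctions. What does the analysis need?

I need strength and direction separately. The customary number is amplitude times the cosine of twice the misalignment, and in the early germband poorer alignment makes twist mutants look more weakly polarised than they are. Since labs don't all see this, I'll check our images. For every cell, I'll get amplitude and angle from the period-2 Fourier component of intensity around its edge. Only then will I average by embryo and compare amplitude, how fast it changes, and unsigned misalignment. I'll pursue recruitment, by measuring density on back-to-belly junctions, if amplitude or its rate differs.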